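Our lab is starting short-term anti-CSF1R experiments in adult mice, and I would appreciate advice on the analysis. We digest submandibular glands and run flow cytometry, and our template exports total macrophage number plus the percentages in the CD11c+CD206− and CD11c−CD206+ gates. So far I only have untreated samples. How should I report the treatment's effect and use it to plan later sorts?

Each event in your file is a cell that remained after treatment, came free during digestion and landed in a gate. The total therefore mostly follows the abundant CD11c+ subset, and each percentage depends on what happened to the other cells. A larger CD206+ share can accompany either preservation or substantial loss.

Both possibilities are real. Although the two subsets need CSF1R to develop, short blockade strongly reduces CD11c+ cells and gives inconsistent CD206+ results across laboratories, for reasons still unknown. Find out which applies to you.

Begin with a few antibody-treated and isotype-treated animals on your intended schedule. Use counting beads to obtain each subset's number per gland, and report separate treated-to-control ratios. Claim sparing only if sections labelled for F4/80 and CD163 agree, because digestion may release these cells poorly.

For sorting, multiply each age-matched untreated yield per mouse by its ratio, using 0.05–0.2 for both as a placeholder until measured. Divide your cell requirement, including a safety margin, by each product. The greater result, rounded up, is your pool size.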